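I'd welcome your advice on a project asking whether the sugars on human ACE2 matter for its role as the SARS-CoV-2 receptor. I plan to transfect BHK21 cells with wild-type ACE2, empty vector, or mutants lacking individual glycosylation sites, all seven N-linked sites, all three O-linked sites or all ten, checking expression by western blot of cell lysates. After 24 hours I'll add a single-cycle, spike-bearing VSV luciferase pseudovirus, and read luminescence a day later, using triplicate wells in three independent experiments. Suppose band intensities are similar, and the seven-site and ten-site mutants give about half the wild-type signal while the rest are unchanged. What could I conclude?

Your luciferase signal depends on how much functional ACE2 reaches the cell surface, as well as how well each molecule supports entry. A lysate western measures total protein, including any held in the endoplasmic reticulum, so similar bands do not establish similar surface levels.

Could that distinction explain a twofold drop? It readily could. N-linked glycans help proteins fold, engage the calnexin and calreticulin chaperones, and leave the endoplasmic reticulum. Losing one is often tolerated, whereas losing all seven commonly causes partial retention. That predicts your exact pattern, with normal single mutants, a normal O-linked mutant, and reduced entry only when all N-linked sites are gone. A modest contribution from several glycans to spike binding could give the same pattern, and further replicates would not separate these explanations. The amino acid substitutions themselves could also affect folding.

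Measure surface ACE2 at the time you would add virus, using flow cytometry on unpermeabilised cells with an antibody to an extracellular tag or a glycan-independent epitope. Surface biotinylation is a good alternative. Then titrate the wild-type plasmid to build a curve of entry against surface receptor. If the mutants fall on that curve, reduced surface abundance explains the loss. If they fall below it, each surface receptor works less well, and measuring spike binding per surface ACE2 will help locate the defect.

For now, you could conclude that no single site, nor the three O-linked sites together, is needed for efficient entry under these overexpression conditions, which may hide small effects. ACE2 lacking all ten sites still works as a receptor, assuming its signal is well above empty vector. Removing all N-linked sites halves entry, but you cannot attribute that to altered spike binding, because less receptor at the surface is at least as likely.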